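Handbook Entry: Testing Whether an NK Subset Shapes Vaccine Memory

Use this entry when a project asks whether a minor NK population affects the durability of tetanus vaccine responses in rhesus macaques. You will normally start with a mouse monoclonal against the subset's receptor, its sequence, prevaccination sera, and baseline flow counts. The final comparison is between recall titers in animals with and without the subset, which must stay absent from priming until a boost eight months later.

The customary precaution when expressing an antibody from AAV is to suppress immunity or graft its frameworks, but suppression would distort vaccine memory and grafting can weaken binding. The fear of anti-drug antibodies (ADA) comes largely from highly mutated HIV antibodies. It can be much overstated for ordinary mouse variable domains, so try those first.

1. Retain the variable domains intact to preserve affinity. Among good binders, prefer the most germline-like, because mutation correlates with ADA.
2. Supply rhesus constant regions. Use IgG1 for depletion, LS substitutions for persistence, and a C-terminal heavy-chain tag for detection.
3. Drive expression with a CMV enhancer/chicken beta-actin promoter and separate the chains with furin-P2A. Add three miR-142 target sites to the 3′ untranslated region to limit production in antigen-presenting cells.
4. Try each chain in native and codon-optimized form, because yields can differ. Verify binding of the best-expressing pair.
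5. Enroll AAV9-seronegative animals in which every target allotype binds, so that neither delivery nor recognition fails.
6. Give 3 × 10^12 genome copies/kg of AAV9 at six intramuscular sites in total. Withhold immunosuppressants to keep vaccine titers interpretable.
7. Measure ADA, serum antibody, and targets together, since a slight ADA rise near week seven is compatible with lasting depletion. Consider grafting or drugs if ADA increases as antibody plummets and targets reappear.
8. Stain for the tag before priming, because coated cells can look absent. Sample nodes too, where roughly a tenth of targets may remain.
9. Count other receptor-bearing lineages, because losing CD8 T cells would complicate attributing a titer difference to NK cells.

Run these steps in a few uninfected animals before starting the vaccine comparison. Experience extends to only one antibody against a minor population, and concurrent SIV infection may have favored its persistence.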